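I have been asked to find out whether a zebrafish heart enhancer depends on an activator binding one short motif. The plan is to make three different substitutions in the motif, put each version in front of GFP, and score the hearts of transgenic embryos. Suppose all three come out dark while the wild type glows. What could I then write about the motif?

Dark reporters arise when activating input is lost, but also when substitutions hit a region the enhancer can work without, as in the mouse Shh limb enhancer. So I need a truncation past my motif, tested alongside. If that glows, and if the likelier explanation holds, local damage is disabling the rest. I would then invert the region with and without a substitution. Before rejecting an activator, I would mutate neighbors alone and with the substitution, looking for a repressor. Calling the region dispensable at long range would take native editing. I'll order the truncation with the mutants.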